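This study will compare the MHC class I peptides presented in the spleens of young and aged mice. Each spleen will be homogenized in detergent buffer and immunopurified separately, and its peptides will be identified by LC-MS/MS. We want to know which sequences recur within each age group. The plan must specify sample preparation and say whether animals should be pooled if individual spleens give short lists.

Short lists alone will not trigger pooling. In class I preparations from human cell lines, C18 desalting carries over detergents and polymers that suppress peptide signal, and an almost unproductive eluate can contain hundreds of identifiable peptides. Hydrophilic interaction cleanup on polyhydroxyethyl aspartamide (PHEA) removes them, roughly tripling identifications when contamination is heavy. For mouse tissue, we adopt it as a reasonable starting point whose benefit is unmeasured.

Each dried sample will be dissolved in 10 µl of 200 mM ammonium formate and mixed with 90 µl acetonitrile. It will be loaded on 10 µl PHEA, rinsed and equilibrated in 90% acetonitrile with 20 mM ammonium formate, pH 3. A 100 µl wash in that solvent will precede two 100 µl elutions in 50% acetonitrile with 0.2% acetic acid.

We will inject part and inspect the run for detergent peaks or polymer ladders (44 Da spacing for polyethylene glycol), expecting little overlap with peptides. Where overlap persists, the remainder will pass through a fresh tip. We will pool spleens only if clean runs still give short lists.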